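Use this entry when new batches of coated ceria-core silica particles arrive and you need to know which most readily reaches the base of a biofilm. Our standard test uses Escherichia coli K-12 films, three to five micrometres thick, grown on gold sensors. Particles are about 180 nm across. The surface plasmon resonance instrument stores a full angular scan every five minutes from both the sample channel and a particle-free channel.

1. Match size, composition and concentration, and run replicates. Weak scatterers can penetrate with little signal.
2. Fit every dip locally for minimum reflectivity R and angle θ. Never stretch scans to a common depth, because depth carries the early information.
3. Inject after both values level off, since growth alone temporarily raises R.
4. Calculate ΔR = R(t) − R(injection), do likewise for θ, and subtract the particle-free channel to remove background changes.
5. Rank by the size and speed of a lasting ΔR increase beyond control and replicate variation. This step matters most. Particles near the gold make the dip shallower, whereas film loosening can lower θ for some eight hours with or without penetration.
6. Do not rely on the waveguide feature, which can be faint and get lost mid-run.
7. Record for 24–48 hours where possible, because a late θ above baseline supports basal accumulation.
8. Check depth by confocal imaging. Restructuring also raises R, and this procedure has been validated only narrowly.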